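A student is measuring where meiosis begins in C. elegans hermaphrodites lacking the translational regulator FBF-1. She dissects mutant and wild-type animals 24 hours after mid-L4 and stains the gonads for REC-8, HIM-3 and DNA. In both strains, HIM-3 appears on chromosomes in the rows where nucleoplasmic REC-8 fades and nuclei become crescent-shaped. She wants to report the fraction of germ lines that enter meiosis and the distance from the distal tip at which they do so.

The standard stain answers both questions, and she can score the slides she has.

Loss of RNA regulators can sometimes remove a marker's signal while the transition it reports still occurs. In gld-1 gls-1 double mutants, for example, cells enter meiosis without detectable HIM-3. The warning sign is a gonad in which REC-8 falls and crescents form but HIM-3 never appears. Such a gonad needs an independent marker, such as phosphorylated SUN-1. Here, HIM-3 is present in the mutant itself, exactly where the other two readouts place entry, so another antibody is unnecessary.

1. Check that the wild-type gonads show the expected pattern, with nucleoplasmic REC-8 distally and chromosomal HIM-3 further along.

2. Follow each intact gonad from its distal tip to the point where nucleoplasmic REC-8 drops strongly and crescents appear. Some REC-8 stays on meiotic chromosomes, so do not wait for it to vanish.

3. Score the germ line as positive if nuclei beyond this boundary carry HIM-3. Pachytene nuclei and gametes are not required. A negative germ line would retain nucleoplasmic REC-8 throughout and lack both crescents and HIM-3.

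4. Count the rows of nuclei between the tip and the boundary, using the same boundary rule for both strains.

5. For each genotype, divide the number of positive germ lines by the number scored. Report that fraction and the row counts, and state that entry was judged by REC-8, HIM-3 and nuclear shape.

These measurements establish whether and where cells enter meiosis. Whether they assemble normal axes or finish meiosis is a separate question.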